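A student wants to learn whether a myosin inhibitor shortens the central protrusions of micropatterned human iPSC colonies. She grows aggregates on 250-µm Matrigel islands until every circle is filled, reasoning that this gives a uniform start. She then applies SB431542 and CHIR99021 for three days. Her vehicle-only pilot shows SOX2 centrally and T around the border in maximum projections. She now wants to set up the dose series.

**1. Does the pilot show that her controls are suitable?**

It does not. Colonies induced after filling their islands mostly form domes, so her controls may have no protrusion to shorten. Confinement usually produces the SOX2 and T pattern in domes as well, and top-down projections hide height.

**2. What should she change before testing any doses?**

She should induce earlier, when most islands are at least about half covered and bare matrix remains. She should feed the morning after seeding, inspect that afternoon, and reseed more lightly if the circles have closed. Induction uses 10 µM SB431542 and 3 µM CHIR99021, renewed daily for three days.

**3. How can she establish a dependable baseline?**

The best coverage is uncertain, and the evidence comes mainly from one line. She should compare roughly 50%, 70%, 90% and full coverage, calculated as cell-covered area divided by island area. In day-three confocal side views, she should count and measure localized protrusions above flat bases. She can then choose by frequency and height, and match that coverage across doses.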